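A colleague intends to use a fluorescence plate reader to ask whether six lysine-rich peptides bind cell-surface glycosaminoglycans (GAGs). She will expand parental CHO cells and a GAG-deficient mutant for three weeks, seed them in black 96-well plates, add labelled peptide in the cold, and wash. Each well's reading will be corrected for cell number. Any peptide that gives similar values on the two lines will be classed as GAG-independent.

The plan needs a cell-by-cell check of the mutant at the passage that goes into the plates. Even an early stock can include cells that make heparan sulfate (HS), and they can become the majority in less time than this expansion takes. That is known from one stock of pgsB-618, which is reason to check hers.

A plate reader pools every cell in a well, so it cannot reveal a mixture. If a fraction f binds like the parent, she will see only (1 − f) of the true difference. With nine cells in ten positive, all six peptides could be misclassified.

I recommend the following steps.

1. Trypsinise samples of both lines and allow an hour for recovery. Stain with anti-HS antibody, with a viability dye and a secondary-only control, and inspect the flow cytometry histograms. With a positive parent and a wholly negative mutant, the plates can proceed.
2. If the mutant is mixed, obtain verified cells or subclone. Subcloning works, but has not been shown to be the better choice. Seed 0.5–1 cell per well, confirm single colonies under the microscope, stain about twenty, and promptly freeze one negative and one positive clone.
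3. Measure binding to these clones on ice by flow cytometry. Correct each median for its own unstained value, then take positive minus negative. Expect some binding to persist on the negative clone. The difference estimates GAG-dependent binding and is not specific to HS, because the mutation also blocks chondroitin and dermatan sulfate synthesis, and the clones may differ otherwise.
4. For a cross-check, add 0.3–3 µg heparin or 1–3 µg HS together with 0.24 nmol peptide per 100,000 cells. Both lower a strong binder's signal. Unsulfated hyaluronan does not, though its size and backbone also differ. A weaker GAG binder may show no clear inhibition.

She should classify the peptides only against a control that stains uniformly negative.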